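Telling cis from trans siderophore side chains by MS/MS

Iron-free ferrichrome-type siderophores fragment differently in positive mode depending on the geometry of their anhydromevalonyl (acyl) groups. Desferrirubin (trans) loses an internal hydroxyornithine while keeping all three acyl groups. Desferrirhodin (cis) mainly loses one to three acyl groups. Their iron complexes do not appear to show this difference, so fragmenting only the complex may leave you purifying about a milligram for NMR.

Start by removing the iron. One workable method is to treat the aqueous complex with 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and purify the aqueous phase by C18 HPLC. Recovery isn't established, so try a portion first.

Fragment the iron-free [M+H]⁺ ion. Workable settings are a 1.5 m/z isolation window and a resolving power of 100,000, averaging ion-trap collision-induced dissociation spectra at 35% relative energy with collision-cell (HCD) spectra across 5–75%. Assign losses from precursor-to-fragment mass differences.

Look for a strong hydroxyornithine loss of 130.074 Da, which indicates trans. Distinguish it from loss of an acyl group plus water, 130.063 Da. A sparse spectrum dominated by successive acyl losses of 112.052 Da, with little hydroxyornithine loss, suggests cis. Acyl loss alone is not enough, because trans compounds show it too.

Ester-linked siderophores might also lose hydroxyornithine. If the family is uncertain, hold a portion at pH 12 for one hour at room temperature, then overnight at 4 °C. Survival argues against ester links.

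Run desferrirubin and desferrirhodin beside your unknown at identical settings. If they differ clearly and your unknown matches one, the assignment is supported, although a match cannot prove that all three chains share that geometry. Otherwise, leave the geometry unassigned. This shows whether the method distinguishes the isomers, but not why.

The mechanism is unknown. Trans geometry may enable a rearrangement, or cis acyl groups may leave so readily that they outcompete a pathway open to both isomers.

The pattern holds on one instrument for this isomer pair and for epichloënin A, which is trans. It isn't established for other cis compounds, mixed cis/trans molecules, isomer mixtures, other acyl groups or siderophore families, or doubly charged or negative ions. Epichloëamide, thought to be a trans analog lacking N-hydroxyl groups, barely shows the corresponding loss as a doubly charged ion, so such analogs could be mistaken for cis.

To detect a known siderophore without distinguishing isomers, LC-MS/MS of the iron complex is enough. For a new structure with enough pure material, use NMR. When material is scarce, fragment the iron-free compound and report a clear match as provisional. Without one, purify more and use NMR.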